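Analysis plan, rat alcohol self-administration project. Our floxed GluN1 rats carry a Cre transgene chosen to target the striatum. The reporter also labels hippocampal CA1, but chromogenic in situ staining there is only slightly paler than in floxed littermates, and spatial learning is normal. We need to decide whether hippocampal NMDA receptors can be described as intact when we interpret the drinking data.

We will decide by recording, because stained neighbors can mask deleted cells and may sustain learning. Limited mouse evidence suggests that about half the neurons could lack NMDA currents unnoticed. In several rats per genotype, we will record spontaneous CA1 currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers. Cells are positive if slow events survive 20 µM NBQX and vanish in 50 µM D-AP5, and negative if they show only fast, NBQX-sensitive events. Essentially all controls must score positive. We will report the negative fraction with a binomial interval, allowing for clustering by rat.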